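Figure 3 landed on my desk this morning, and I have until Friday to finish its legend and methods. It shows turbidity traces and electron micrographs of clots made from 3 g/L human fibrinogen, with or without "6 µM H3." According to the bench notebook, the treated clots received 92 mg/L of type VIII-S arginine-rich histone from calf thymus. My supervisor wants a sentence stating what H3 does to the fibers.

I can see where the 6 came from: someone divided 92 by 15.3 kDa, taking every milligram as H3. Yet H4 and H2 variants probably account for most of that bottle, with H3 only a small part. Supposing it were one tenth, the real dose would be 0.1 × 92 / 15.3, about 0.6 µM. Even a corrected dose wouldn't show that H3 was responsible.

For Friday, the legend becomes "92 mg/L mixed core histones," plus the lot number. My supervisor's sentence has to wait for clots made with recombinant H3.

I shouldn't print a guessed composition either, given how little evidence there is about lots. An aliquot will go for tryptic LC-MS/MS, and I'll sum by histone family, using each shared peptide a single time. I'll blot another aliquot quantitatively alongside purified standards in case small H3 peptides get missed. Those results will decide what the methods say.

The micrographs still show what this lot did in our buffer. They can't vouch for its identity, and neither can the traces, because both responses differ between laboratories.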